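A living system often responds less to a continued or repeated challenge than to a fresh one, probably because it adapts.

In zebrafish larvae, the inhibitor flavopiridol initially reduces phosphorylation of a kinase's target. Within days that phosphorylation can return, although the drug is renewed daily, possibly because the larvae make more kinase. A late sample understates what the drug first did.

In flies, seizure thresholds are found by giving shocks of rising voltage. The weak opening shocks can apparently suppress later seizures, possibly by depleting synaptic vesicles. They do so more in some genotypes than others, making susceptible flies seem resistant.

In both, the measurement depends on what came before it.

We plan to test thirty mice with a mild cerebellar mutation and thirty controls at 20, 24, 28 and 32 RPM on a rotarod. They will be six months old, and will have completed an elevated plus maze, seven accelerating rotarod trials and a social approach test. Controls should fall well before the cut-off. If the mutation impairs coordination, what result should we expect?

The accelerating trials precede the measurement much as the weak shocks do, and latency, like phosphorylation, may recover while the underlying disturbance remains. Here the route would probably be learning. Expect a smaller gap than naive mice would show, and possibly none, which would invite a false verdict of normal coordination.

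Evidence from a single line suggests that this little practice can mask a clear deficit at all these speeds. Equal training, large groups and room below the cut-off are no guarantee against it. Keep naive littermates for the six-month test. Otherwise, report a null as "no detectable difference in mice previously tested on the accelerating rotarod", and follow it with an unfamiliar task, such as a rapidly reversing rod.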